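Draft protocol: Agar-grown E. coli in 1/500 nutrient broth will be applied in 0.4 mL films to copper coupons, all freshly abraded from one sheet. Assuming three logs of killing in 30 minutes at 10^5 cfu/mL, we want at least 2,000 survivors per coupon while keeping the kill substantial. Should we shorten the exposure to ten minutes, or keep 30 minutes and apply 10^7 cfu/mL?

Comments: Uneven tarnish need not concern us, since every coupon is freshly abraded. The choice turns on whether more targets would drain an agent whose source stays in the assay. A measured addition can be drained, but a source that goes on delivering may not be. The metal possibly does this, and may kill by touch as well. Shortening the exposure to avoid crowding would then give up much of the kill unnecessarily.

Prefer the denser inoculum. The log reduction can be roughly stable from 10^5 to 10^9 cfu/mL, although laboratories do not all agree.

1. Keep the agar pre-culture, because liquid-grown cells withstand copper better.
2. Plan dilutions for about 4,000 survivors at 10^7 cfu/mL.
3. Run 10^5, 10^6 and 10^7 cfu/mL simultaneously, with inert controls and three independent cultures.
4. Regress log reduction on log density. If the slope's confidence interval excludes an important change, use 10^7, and alter the time only when you want a different kill.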